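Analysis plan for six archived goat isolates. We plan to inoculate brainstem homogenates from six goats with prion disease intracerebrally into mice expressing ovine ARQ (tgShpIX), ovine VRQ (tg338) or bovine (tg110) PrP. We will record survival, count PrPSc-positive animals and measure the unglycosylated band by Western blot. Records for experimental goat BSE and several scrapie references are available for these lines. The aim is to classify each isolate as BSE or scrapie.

Classification will rest on relative transmission together with blots of individual brains. Band size alone would mislead, because goat BSE gives 21K in a minority of tgShpIX mice, while classical scrapie often gives 19K in tg110 and tg338.

For each homogenate and line, efficiency will be the fraction positive multiplied by a score for mean survival. The score is 1.00 below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 thereafter.

BSE is indicated when tg338 efficiency falls about 0.5 or more below both other lines, and confirmed by mostly diglycosylated PrPSc in tg110. A one-step deficit, or a deficit against tgShpIX alone, also occurs with scrapie.

This gap is unproven for natural goat BSE, so we will first score our references and rescore them with mean survival shifted by its standard error. We will proceed only if BSE keeps a wide gap that no scrapie approaches. Conflicting results or poor transmission throughout will be inconclusive. We will exclude BSE only when profile and blots both support scrapie.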